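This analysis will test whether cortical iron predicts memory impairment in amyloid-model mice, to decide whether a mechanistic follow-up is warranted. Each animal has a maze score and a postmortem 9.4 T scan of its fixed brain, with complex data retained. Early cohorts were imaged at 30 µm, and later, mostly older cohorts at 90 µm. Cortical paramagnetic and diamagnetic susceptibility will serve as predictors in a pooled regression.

All predictors will be derived at 90 µm before any model is fitted. DECOMPOSE-QSM components do not simply weaken together as voxels grow. Mean paramagnetic susceptibility (PCS) rises as diamagnetic magnitude (|DCS|) declines. If the older cohorts perform worse, pooling native maps could manufacture a link between apparent iron and poor memory.

After denoising, early scans will be reduced to 45, 60 and 90 µm by retaining central k-space over an unchanged field of view. Each will undergo its own unwrapping, background removal, per-echo inversion and decomposition, with kernel widths conserved in physical units. Downsampling final maps cannot substitute, since it skips reconstruction.

Net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) will be graphed by voxel size in corresponding cortical masks that exclude vessels and artifacts. This will quantify the bias locally, as existing evidence is too slight to supply a conversion factor.

The follow-up will proceed only if the association holds with matched predictors and adjustment for age. Attributing it to iron will additionally require histology, including ferritin staining.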